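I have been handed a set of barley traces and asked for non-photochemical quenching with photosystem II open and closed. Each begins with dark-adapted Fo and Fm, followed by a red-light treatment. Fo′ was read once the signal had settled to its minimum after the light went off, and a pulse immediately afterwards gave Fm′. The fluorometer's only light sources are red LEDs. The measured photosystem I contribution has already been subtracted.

My result will rest on a small gap between Fo and Fo′, so were they measured alike? They can fail to be when an instrument's internal far-red raises its measuring intensity, making Fo′ too high and quenching too low. But this fluorometer has only red LEDs, and the centres reopened in darkness. That error cannot be present, and I have no far-red factor to calibrate.

I will use the values as supplied, calculating (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones, and report both for each leaf.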